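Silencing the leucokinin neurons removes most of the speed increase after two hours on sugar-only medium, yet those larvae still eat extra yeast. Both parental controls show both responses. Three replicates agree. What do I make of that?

The two responses are separable, and may reflect different needs. Concentrated sugar, around 20%, makes larvae thirsty as well as protein-deprived. Leucokinin helps regulate fluid balance, so you may have blunted thirst-driven crawling while sparing protein appetite. With both parental controls behaving and three replicates agreeing, I'd trust the result.

To check, give sugar-fed controls fifteen minutes on water, then compare speed and yeast intake with fed larvae and larvae left on sugar. If only speed returns to fed levels, that points to thirst.

Two other things affect how far you can take it:

- The silenced larvae may be unable to crawl faster, since leucokinin neurons also influence locomotion. Compare fed speeds in your existing videos, look for bloating, and test whether warming by a few degrees speeds them up. If they accelerate like controls, the defect is more likely specific to the diet.
- Silencing may be partial, with feeding needing less neuronal activity than speed does. Compare the size of the feeding increase across genotypes, then try a second effector, such as tetanus toxin if you used Kir2.1.

I'd do the water and speed checks first, and test the genotype by diet interaction for each behavior. If your silencing was constitutive, follow with acute GtACR1 silencing to exclude a developmental effect, using retinal-fed larvae and identically lit controls. Leucokinin RNAi or a mutant would then tell you whether the peptide itself is responsible.

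For now, you can say that silencing these neurons blunts the locomotor response to sugar-only medium while compensatory yeast feeding persists.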